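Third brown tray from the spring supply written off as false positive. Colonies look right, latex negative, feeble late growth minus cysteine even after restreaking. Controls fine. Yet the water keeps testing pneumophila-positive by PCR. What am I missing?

Those trays may well be true positives. My best bet is L. pneumophila that your confirmation tests are rejecting. Some environmental strains grow slowly and sparsely without cysteine, even on subculture, and also fail to react with serogroup 1 and 2-14 latex, so both tests can reject the same isolate. Most ordinary water bacteria grow about equally well on both plates. Your controls only show that a typical strain behaves.

The missing test is on the isolate itself, because neither that pattern nor PCR on the water proves what grew. Run your pneumophila-specific PCR, such as mip, on three to five purified colonies. Suspend each in 100 µL of water, heat at 95°C for ten minutes, and test a 1:10 dilution. A real positive should come up early and strongly. MALDI-TOF with a library covering Legionella would also do.

If it is positive, report L. pneumophila and note the atypical results. Carried-over cysteine or a mixed culture can also give feeble growth. To check, repeat with a faint, washed saline suspension, inoculating cysteine-free agar first, then blood agar, then BCYE, and compare at two to five days. Growth on blood agar suggests a companion organism, so repurify. If a pure, PCR-positive isolate still grows feebly, the identification stands, and a reference laboratory can type it.

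If the colonies are negative, you may be picking a lookalike that outgrows the Legionella. Test liquid from several brown wells by PCR, and if it is strongly positive, acid treat at pH 2.2 for five minutes and plate dilutions on GVPC. Only if wells and colonies are both negative, with inhibition excluded, would I call the tray false. The water signal could then be dead or unculturable cells, and 16S sequencing would name what grew.

Meanwhile, freeze the isolates, reclassify all three results as presumptive L. pneumophila, and tell whoever manages the supply so that control measures don't wait.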